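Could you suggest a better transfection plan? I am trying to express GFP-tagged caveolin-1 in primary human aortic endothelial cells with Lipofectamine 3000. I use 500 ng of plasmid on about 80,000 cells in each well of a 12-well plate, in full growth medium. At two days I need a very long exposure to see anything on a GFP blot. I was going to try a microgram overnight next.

Raising the dose and exposure is customary, but it can kill endothelial cells and leaves their DNA sensing, which probably suppresses your transgene, untouched. Drop to 200 ng per well (2.5 µg per million cells). Keep your full medium, and add the TBK1/IKKε inhibitor MRT67307 to 5 µM just before the complexes. Rinse after 4 hours and **replenish the inhibitor**, or you lose the benefit. Remove it at 24 hours and harvest at 48. Expect around four- to fivefold more protein than without the drug, and check with an untreated transfection alongside.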